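What does it mean when something fails to stain? Fungal spores that miss a wall dye are often assumed to be sheltered inside airway cells. But exposed spores can be faint too, probably because the neighbouring cells stop them germinating, and so uptake is overcounted.

In fly larvae, a long pulse of genetically induced killing followed by recovery leaves a stress reporter strong in survivors and weak in dying cells. The dying seem unresponsive, probably because death drains their reporter. In both assays, brightness seems to reflect the cell's condition as well as the intended quantity.

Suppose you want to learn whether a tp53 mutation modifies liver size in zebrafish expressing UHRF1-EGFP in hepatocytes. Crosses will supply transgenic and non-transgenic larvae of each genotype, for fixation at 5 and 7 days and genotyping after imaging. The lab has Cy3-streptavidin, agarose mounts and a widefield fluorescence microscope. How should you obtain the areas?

You need a boundary that holds across groups of unequal health, and markers supplied by the tissue tend to fail in the sickest. Like spore wall and fly reporter, the biotin that streptavidin detects is such a marker. Staining disappears from UHRF1 livers by day 7 but persists in siblings. Using it throughout would inflate shrinkage, and a mutation that only preserved staining could seem to rescue size.

1. Fix overnight in 4% paraformaldehyde, pass through methanol, rehydrate, block, and stain overnight at 4 °C with 1:500 Cy3-streptavidin.
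2. Omit peroxide, confirm that EGFP survives, and image both channels.
3. In day 5 transgenics of each genotype, compare independent EGFP and Cy3 tracings.
4. If they differ, use histological sections.
5. If they agree, trace all transgenics by EGFP and all siblings by Cy3, checking some day 7 livers anatomically.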